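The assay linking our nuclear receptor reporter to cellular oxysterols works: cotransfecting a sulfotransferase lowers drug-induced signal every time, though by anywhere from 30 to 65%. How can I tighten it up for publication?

Establish specificity first, because an overexpressed enzyme can lower reporter output generally, even in healthy cells. That varies between systems, so check yours with a synthetic agonist that cannot be sulfated (GW3965 if this is LXR), whose maximal response should survive, and an unrelated inducible reporter. Include a catalytically inactive enzyme with matched expression, though it can't control for side effects of catalysis.

Run full dose-response curves, comparing raw plateaus and then normalized EC50s. A shift with spared controls supports oxysterol dependence, while a lower plateau with similarly reduced controls suggests a general effect. Also try raising oxysterols, for example by knocking down an enzyme that clears them, and look for the opposite shift.

Your 30 to 65% is an ordinary spread for transient cotransfection, most likely from sulfotransferase expression and starting sterol levels.

- Use one prep of each plasmid, master mixes and constant total DNA. Titrate the sulfotransferase once and use the lowest effective amount. Transfecting in bulk and then splitting into wells helps considerably.
- Fix the serum lot, seeding density, passage range and timing. Lipoprotein-depleted serum reduces outside sterols but also changes synthesis, so pilot it first.
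- Once you have the curves, dose routine repeats near the drug's EC80.
- Normalize to a weakly driven Renilla, checking that its raw counts don't respond to treatment.

Run a preset four to six independent experiments, analyze log-transformed values paired by day, and show every experiment with the mean effect and confidence interval. If expression still varies, an inducible stable line is the fallback.

Check that your drug isn't itself a sulfotransferase substrate, and confirm the effect on an endogenous target gene. Oxysterol measurements by LC-MS would strengthen the link, particularly since some sulfated oxysterols are antagonists themselves.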